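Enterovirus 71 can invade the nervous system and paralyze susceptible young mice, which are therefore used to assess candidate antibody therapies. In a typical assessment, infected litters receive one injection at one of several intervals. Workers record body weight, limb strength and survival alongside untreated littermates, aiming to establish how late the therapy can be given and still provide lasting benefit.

Define that window from months of observation, with a separate survival curve for each interval. Earlier injection generally protects better, although the ranking needs testing. Stopping when untreated littermates die risks scoring postponed disease as prevented disease, and clear early imaging cannot distinguish them. In some neurotropic infections, virus resurges two to three weeks after a lone dose, and even immunocompetent hosts can die over two months after infection. This evidence is mixed and comes mainly from lyssaviruses, so check for late weakness and deaths in the enterovirus model itself.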